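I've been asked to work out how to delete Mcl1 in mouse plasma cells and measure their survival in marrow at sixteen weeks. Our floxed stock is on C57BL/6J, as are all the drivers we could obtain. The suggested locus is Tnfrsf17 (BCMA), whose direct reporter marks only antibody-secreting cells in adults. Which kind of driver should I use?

Mixed genetic background is the usual objection, but these stocks all match.

What bothers me is that "only" describes a single period of life. Markers are often reused in other developmental states, and whatever happens to those cells gets blamed on the familiar type. In retinal organoids lacking the tumor suppressor RB1, dividing cone precursors carry neuronal markers and create a false impression of multiplying neurons.

Here an embryonic cell expressing Cre would pass the deletion to all its progeny. I might lose embryos, or mistake damage to other lineages for a plasma cell requirement.

Tnfrsf17 is in fact transcribed briefly in 4- to 8-cell embryos, probably explaining why constitutive BCMA-Cre labels every tissue. No adult reporter image could have told me that. The evidence is from one line with a sensitive reporter, but I must treat Mcl1 as potentially deleted everywhere.

I'll propose CreERT2 induced in adults, validating it in blood and liver alongside uninduced controls. For each candidate locus, I'll first check oocytes, every cleavage stage, blastocysts and early post-implantation embryos separately.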